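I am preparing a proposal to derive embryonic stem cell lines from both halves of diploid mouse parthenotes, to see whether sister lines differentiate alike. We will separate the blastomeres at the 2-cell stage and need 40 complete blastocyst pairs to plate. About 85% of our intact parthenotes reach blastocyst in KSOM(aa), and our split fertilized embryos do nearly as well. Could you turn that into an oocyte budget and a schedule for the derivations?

First compare media on split parthenotes themselves, with SAGE 1-Step as your leading candidate. These embryos can largely fail in KSOM(aa) that supports both groups you describe, so a budget built on your 85% could leave almost nothing to plate.

Divide shared activation batches between SAGE and another single-step human IVF medium, such as G-TL, at about 25 pairs each. Run intact parthenotes alongside. Separate within five hours of cleavage, and grow each blastomere for 72 hours in 75 µL in round-bottomed 96-well plates, without oil or feeding, at 37°C under 6% CO₂ in air.

Record pairs giving two, one or no blastocysts. If only the halves fail, change medium before blaming your handling.

Then request 40/(a × s × q × r) oocytes. Here a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, q is the lower confidence bound on the two-blastocyst fraction, and r is pair recovery through plating. Schedule derivations afterward.

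The warning rests on one laboratory's homemade KSOM(aa), B6C3F1 oocytes and atmospheric oxygen, so add a KSOM(aa) arm to check yours.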